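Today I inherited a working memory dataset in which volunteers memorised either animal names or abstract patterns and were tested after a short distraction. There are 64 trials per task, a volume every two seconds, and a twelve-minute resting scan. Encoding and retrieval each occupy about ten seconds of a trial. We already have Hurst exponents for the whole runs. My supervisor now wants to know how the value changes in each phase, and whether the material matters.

First I need comparisons that share the same cutting. Joining short phases generally pushes H above the whole-run figure, close to segmented rest, so our existing numbers would mislead me. I will string together five volumes from each phase onset, in order, and build a matching 320-point series from shuffled five-volume pieces of rest. Each gets detrended fluctuation analysis with quadratic detrending, fitted over common small scales where the log-log plots are straight. Then I will contrast phases, materials and segmented rest within each region, because global averaging could bury the differences.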